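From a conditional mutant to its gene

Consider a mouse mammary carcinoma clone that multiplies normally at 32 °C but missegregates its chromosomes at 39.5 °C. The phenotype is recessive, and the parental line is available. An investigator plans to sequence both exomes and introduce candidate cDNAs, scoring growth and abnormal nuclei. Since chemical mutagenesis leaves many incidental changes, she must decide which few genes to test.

The most consequential choice is which variant classes survive filtering. Retain truncating as well as missense variants that are homozygous and absent from the parent. A missense-only search assumes that heat inactivates an altered protein, yet absence of a protein also causes temperature sensitivity. FM3A cells lacking the formin DIAPH3 divide normally at 32 °C but grow poorly and become multinucleated at 39 °C. Why their need changes with temperature remains unexplained. The steep increase is absent at 37 °C, so dispensability in standard culture is no ground for exclusion.

Next, select genes involved anywhere in cell division, because mutants sharing a gene may fail at different stages. Although untested against alternative filters, this can reduce dozens of variants to a handful.

Test wild-type cDNA against empty vector at both temperatures, moving on if expressed cDNA fails. When a truncated candidate is rescued, blot cool-grown mutant and parent with an antibody recognizing the region before the truncation. Missing protein suggests a null, whereas a fragment could be heat-labile. Finally, delete the gene in the parent at 32 °C. Accept loss as sufficient if cDNA-reversible temperature sensitivity follows, and otherwise investigate the fragment or additional mutations.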